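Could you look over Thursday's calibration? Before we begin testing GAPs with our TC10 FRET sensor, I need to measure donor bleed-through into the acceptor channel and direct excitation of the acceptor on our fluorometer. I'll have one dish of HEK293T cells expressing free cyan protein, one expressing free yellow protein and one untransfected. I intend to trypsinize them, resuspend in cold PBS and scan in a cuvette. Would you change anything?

Go ahead and scan the suspensions. Harvesting becomes a concern when HEK293T cells carry the wild-type TC10 sensor, which is nearly fully active in fixed monolayers but reads at baseline once cells are starved, trypsinized and chilled. A GAP then has nothing to lower, which is why your later GAP tests belong in attached, unstarved cells. Thursday's constructs are free fluorescent proteins, with no GTPase attached whose activity could alter their spectra.

Use the untransfected cells, at a matching density, to subtract background. For the cyan sample, excite at the donor wavelength and divide emission in the acceptor channel by emission in the donor channel. That gives the bleed-through fraction. For the yellow sample, divide acceptor emission under donor excitation by acceptor emission under acceptor excitation. That gives the direct-excitation factor.

Keep the slits and detector settings constant and record them with the factors, which belong to that instrument and those settings. Harvest all three dishes just as you planned.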